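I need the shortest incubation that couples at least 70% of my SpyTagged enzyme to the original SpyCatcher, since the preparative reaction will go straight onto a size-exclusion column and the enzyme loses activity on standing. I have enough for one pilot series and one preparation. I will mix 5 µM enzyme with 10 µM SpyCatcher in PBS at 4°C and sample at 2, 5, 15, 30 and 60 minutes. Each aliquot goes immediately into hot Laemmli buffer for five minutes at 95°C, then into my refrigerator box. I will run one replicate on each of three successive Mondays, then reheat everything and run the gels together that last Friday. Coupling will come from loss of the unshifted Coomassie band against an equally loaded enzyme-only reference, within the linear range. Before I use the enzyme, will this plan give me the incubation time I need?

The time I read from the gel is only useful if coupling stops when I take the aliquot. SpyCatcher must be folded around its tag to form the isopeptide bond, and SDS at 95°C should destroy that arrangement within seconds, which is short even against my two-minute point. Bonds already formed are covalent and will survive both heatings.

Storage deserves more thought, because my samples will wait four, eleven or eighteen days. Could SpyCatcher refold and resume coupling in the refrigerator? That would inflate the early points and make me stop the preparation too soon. The detergent stays in the tube, which sounds like enough protection. However, it has been found experimentally with this pair that boiling in SDS does not always stop it for good, and stored samples can apparently gain conjugate. That is a limited observation, with no established mechanism or rate, so I cannot calculate a correction for it.

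With SpyCatcher in twofold excess, every uncoupled enzyme molecule has a partner available throughout the wait. Reheating cannot reverse the bond, and linear densitometry cannot tell me when it formed. Nor would my three series necessarily disagree, because none is fresh and all could have drifted by a similar amount. A stored reading of 70% would be only an upper bound on coupling at the time of sampling.

So I cannot count on this plan to give me the right time. I will have a gel ready each Monday, start the longest incubation first so that all five finish together, and run them with their reference straight after heating. That takes no extra enzyme, and I can then choose the shortest incubation that clears 70% in every replicate.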